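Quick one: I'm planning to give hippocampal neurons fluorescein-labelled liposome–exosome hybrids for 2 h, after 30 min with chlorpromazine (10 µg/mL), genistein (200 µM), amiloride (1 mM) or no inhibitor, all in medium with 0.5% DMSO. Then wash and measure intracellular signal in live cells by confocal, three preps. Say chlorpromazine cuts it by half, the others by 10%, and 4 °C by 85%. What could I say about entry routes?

That pattern would point to mostly energy-dependent uptake, with clathrin-mediated endocytosis as the largest identified route. The 85% drop at 4 °C leaves little signal for surface binding or passive transfer. The 10% drops with genistein and amiloride suggest that caveolar or raft uptake and macropinocytosis contribute little, and with three preps they may be indistinguishable from zero.

Could the DMSO be responsible, given that it can alter membranes? It would have to differ between groups or disturb the cells enough to change how the vesicles enter. Your no-inhibitor wells contain the same 0.5%, so any solvent effect is already in the baseline, and that concentration for 2.5 hours is well below what permeabilises membranes. It can't explain a halving seen only with chlorpromazine.

So the reading holds. Normalise to each prep's vehicle control and report that uptake is largely temperature-dependent and about half is chlorpromazine-sensitive, consistent with clathrin-mediated endocytosis being a major entry route.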